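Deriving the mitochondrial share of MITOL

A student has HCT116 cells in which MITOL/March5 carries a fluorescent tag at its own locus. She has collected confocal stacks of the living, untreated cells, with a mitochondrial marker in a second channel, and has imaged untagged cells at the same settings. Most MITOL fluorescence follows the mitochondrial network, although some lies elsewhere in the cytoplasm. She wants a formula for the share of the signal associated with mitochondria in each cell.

Begin with what happened to the protein before it was measured. When cells are homogenized and spun, tagged MITOL can detach from mitochondria and inflate the cytosolic fraction, possibly because p97 remains active. Such experiments call for comparing lysis buffers with and without the p97 inhibitor NMS-873. These stacks came from living cells, so there was no homogenate in which release could occur. Ordinary image quantification applies.

First, describe one voxel. In the detector's linear range, its intensity is I = kn + b, where n is the amount of tagged protein, k is the signal per unit of protein and b is background. Estimate b from the untagged cells, which accounts for both autofluorescence and detector offset. Exclude saturated stacks.

Second, outline each cell's cytoplasm and draw a mitochondrial mask from the marker channel. Using the MITOL channel for this would make the argument circular.

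Third, add the intensities inside the mask. If it contains Vm voxels with summed intensity Im, its corrected signal is M = Im − bVm. This equals k times the amount of protein within the mask.

Fourth, do the same for the entire cytoplasm, including the mitochondria. With Vt voxels and summed intensity It, the corrected total is T = It − bVt. If untagged cells show brighter background over mitochondria, use a separate b for each region.

Fifth, divide. Provided the tag is equally bright throughout the cell, k cancels, and the mitochondrial share is F = M/T. The share outside the mask is 1 − F.

Finally, calculate F for every cell and summarize it by independent culture. Optical blur spreads some light across the mask's edge, so apply one masking rule throughout and describe F as the share of fluorescence overlapping mitochondria. The student can calculate this directly from the stacks she already has.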